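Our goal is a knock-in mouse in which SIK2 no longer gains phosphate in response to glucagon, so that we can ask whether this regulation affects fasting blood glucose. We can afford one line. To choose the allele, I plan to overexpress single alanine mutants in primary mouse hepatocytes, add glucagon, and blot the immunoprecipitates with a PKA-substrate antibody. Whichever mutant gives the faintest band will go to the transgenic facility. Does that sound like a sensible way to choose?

That screen would give you an allele that still responds. In this system the antibody detects several SIK2 sites, and the glucagon-induced band survives single substitutions. Removing it takes three or four together. Normal blood glucose in a single-site mouse could therefore wrongly persuade you that SIK2 phosphorylation is unimportant.

Keep your candidates even when their mutants retain the band, and map the responsive sites by mass spectrometry with and without glucagon. Confirm each on endogenous SIK2 using site-specific antibodies validated against alanine mutants. This matters for a knock-in, because Ser587 responds on overexpressed SIK2 but shows no consistent increase on the endogenous protein.

Next, combine substitutions at the responsive sites and express the constructs near endogenous levels, where the number of mutations needed still has to be determined. Blot them beside wild type and the singles, with and without glucagon. Divide phospho-signal by recovered SIK2 and subtract basal from stimulated values. Send the facility an allele that covers the confirmed sites and brings this difference to background.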